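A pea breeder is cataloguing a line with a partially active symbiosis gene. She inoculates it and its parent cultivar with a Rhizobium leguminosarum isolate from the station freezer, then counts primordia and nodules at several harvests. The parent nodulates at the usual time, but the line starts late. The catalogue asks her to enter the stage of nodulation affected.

Question 1. Why is the parent's normal timing insufficient to justify entering "initiation"?

Answer. A suboptimal isolate may be adequate for prompt nodulation of the parent yet hold back a weakened line, masking later defects. Strain 1021 of Sinorhizobium meliloti can do this in Medicago. The evidence is limited and may not extend to pea, so she must check directly.

Question 2. What should she do next?

Answer. She should identify a highly compatible strain by ranking isolates on the parent's shoot dry weight under low nitrogen. She should then give both genotypes either that strain or her original, concurrently and at equal density. After scoring infection threads, primordia, white nodules and pink nodules on a schedule suited to the parent, she should test whether the difference between genotypes depends on the strain.

Question 3. Suppose the better partner removes the delay, but pink nodules remain scarce with both. What belongs in the catalogue?

Answer. She should enter reduced formation of pink nodules as the allele's defect under her conditions, and list late initiation as strain-dependent, naming both isolates.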